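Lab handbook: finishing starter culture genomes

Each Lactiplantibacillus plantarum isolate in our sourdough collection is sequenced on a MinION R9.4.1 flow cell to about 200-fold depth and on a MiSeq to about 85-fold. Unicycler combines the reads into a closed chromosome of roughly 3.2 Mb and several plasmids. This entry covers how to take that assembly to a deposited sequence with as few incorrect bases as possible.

1. Confirm that Illumina coverage is deep and even. Step 3 can only repair positions that short reads cover.
2. Run medaka once with the model matching the basecaller, however good the assembly looks. Going straight to short-read polishing can leave several times more errors, probably because short reads cannot be placed reliably within repeats. Long reads can reach those sites.
3. Run NextPolish with the Illumina reads for four rounds, although one often suffices. Medaka will have raised the errors from tens to thousands, but most are homopolymer indels that short reads easily remove. Expect to finish with a handful, against a few dozen without medaka.
4. Deposit only the NextPolish output. The medaka intermediate is worse than the starting assembly. Do not substitute Pilon or ntEdit, which can leave enough new errors to cancel the gain.
5. For each new species, also finish a copy without medaka and inspect disagreements against both read sets, especially in repeats and homopolymers. The evidence for this procedure is narrow and does not cover lactobacilli or R10 reads.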